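A virus-infected mouse missing both its CD4 and CD8 T cells can have better survival odds than one missing just either group. The reason is unknown; possibly the group left behind injures tissue when its counterpart is gone.

A mammalian receptor made on the surface of yeast can appear poorly if it retains a short water-repelling stretch beside its folded region. Trimming that stretch helps, probably by reducing clumping. The shared pattern is that something left in place drags down the rest.

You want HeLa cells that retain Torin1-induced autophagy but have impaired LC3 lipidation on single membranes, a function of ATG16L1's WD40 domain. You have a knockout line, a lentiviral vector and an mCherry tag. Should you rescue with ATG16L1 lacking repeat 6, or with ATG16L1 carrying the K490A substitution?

The first option dismantles a unit only partly, and a residue of that kind can harm unrelated functions. Match the parts:

- Remaining T cells or sticky stretch: six repeats of a broken propeller.
- Survival or surface display: canonical lipidation.
- Double depletion or full trim: whole-domain removal.

You would probably lose both pathways and blame the consequences on one.

Remember that deleting one repeat can abolish canonical lipidation, and with repeat 2 even FIP200 binding at a retained site, possibly through misfolding. Complete removal is gentler but no solution here, since it can delay induction by hours and suppress basal turnover. Choose K490A, which spares Torin1-induced lipidation. Because findings vary between labs, check it against expression-matched full-length and whole-domain deletion lines and the knockout, measuring flux at 0, 1, 3, 6, 12 and 24 hours and untreated turnover separately.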